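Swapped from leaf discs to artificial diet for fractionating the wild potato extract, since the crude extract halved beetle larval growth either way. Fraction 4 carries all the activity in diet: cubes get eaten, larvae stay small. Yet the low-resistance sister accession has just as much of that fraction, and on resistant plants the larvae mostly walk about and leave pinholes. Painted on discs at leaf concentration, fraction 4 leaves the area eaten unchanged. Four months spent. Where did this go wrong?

Probably at the switch to diet, where tracking growth led you to a post-ingestive inhibitor. Deterrence and toxicity both keep larvae small, so halved growth in both assays didn't show that they measured the same thing. Walking and pinholes indicate deterrence, and fraction 4 neither deters nor distinguishes the accessions.

1. Paint both accessions' crude extracts on susceptible discs at leaf concentration, with solvent controls. Score area eaten after two to four hours, choice and no-choice, with about 20 larvae each.
2. If the resistant extract deters more, rescreen your saved fractions that way, singly and pooled, and pursue peaks that differ between accessions.
3. If it doesn't, suspect glandular trichomes or unstable surface compounds. Wipe or briefly rinse resistant leaflets, see whether feeding resumes, and transfer the fresh rinse to susceptible leaves.

Your fractions may still hold the deterrent, so the four months could yet pay off.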